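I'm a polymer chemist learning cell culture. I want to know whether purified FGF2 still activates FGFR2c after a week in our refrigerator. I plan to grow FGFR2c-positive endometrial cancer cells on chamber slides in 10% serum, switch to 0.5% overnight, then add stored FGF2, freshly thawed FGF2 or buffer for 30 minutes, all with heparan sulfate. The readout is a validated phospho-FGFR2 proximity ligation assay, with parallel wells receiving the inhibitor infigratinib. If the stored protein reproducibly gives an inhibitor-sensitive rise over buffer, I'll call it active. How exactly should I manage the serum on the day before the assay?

What is the serum step for? Serum carries growth factors that raise background signalling. A night at 0.5% lets that settle while keeping most cancer cell lines attached and healthy.

Where could the old serum linger? Small chambers hold liquid in their corners. If a twentieth of the old medium stays behind, your 0.5% becomes nearly 1%. A gentle rinse deals with that. Could I lose cells instead? They can lift from glass if they dry or are squirted directly, but ordinary handling makes this a small risk.

Could the cells make their own FGF overnight and mask the response? They might, and low serum could also shift receptor levels. But every well shares that history. Buffer with and without infigratinib reveals the baseline, and fresh FGF2 shows whether the cells can still respond. So neither effect should fool you.

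What about the stored protein? Some could unfold or stick to its tube. That is part of the storage loss you are testing. Heparan sulfate is in every well, so it can't explain a rise over buffer. Infigratinib also blocks other FGFRs, but your validated readout supplies the FGFR2 specificity. A positive result would show remaining activity, though not necessarily full potency, and activity is all you claim.

I'm fairly confident the usual schedule will work. I'd seed in 10% serum and allow at least a day for attachment, aiming for about 60 to 70% confluence. Around five on the afternoon before the assay, I'd remove the medium and rinse once with warm 0.5% medium, pipetting down the wall. I'd refill with the same medium and leave the slides in the incubator for about 16 hours. At nine the next morning, I'd begin the inhibitor pretreatment, then add the proteins or buffer in small, equal volumes for 30 minutes. Keep the serum at 0.5% until fixation, and go ahead as planned.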